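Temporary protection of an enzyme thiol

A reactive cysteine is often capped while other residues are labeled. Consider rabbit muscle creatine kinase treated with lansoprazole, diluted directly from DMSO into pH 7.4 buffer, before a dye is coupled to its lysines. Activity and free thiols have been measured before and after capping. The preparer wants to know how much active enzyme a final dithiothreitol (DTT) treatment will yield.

The yield may be close to nothing. Drugs of the omeprazole family form cleavable disulfides after acid activation, but at neutral pH without that step they can leave caps that survive reduction. The probable linkage is a thioether between cysteine and carbon 2 of the benzimidazole. In that case, DTT quenches unreacted drug while capped enzyme stays inactive.

Before committing the batch, add 5 mM DTT to a partly inhibited portion and follow its activity beside a portion without reductant. A curve that merely levels off indicates quenching. Deprotection requires a rise.

Also count thiols before reduction and 15 minutes into it. Centrifuge, desalt, remeasure protein, and use Ellman's reagent in SDS. For a 1 cm path, thiols per monomer equal ΔA412/(13,600 × molar monomer concentration). The cap is useful only if thiols and activity both return. Recovery of thiols alone suggests lasting structural damage, and recovery of neither suggests a resistant adduct.

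This behavior has been little explored, and the bond assignment is tentative, so each protein needs its own pilot.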